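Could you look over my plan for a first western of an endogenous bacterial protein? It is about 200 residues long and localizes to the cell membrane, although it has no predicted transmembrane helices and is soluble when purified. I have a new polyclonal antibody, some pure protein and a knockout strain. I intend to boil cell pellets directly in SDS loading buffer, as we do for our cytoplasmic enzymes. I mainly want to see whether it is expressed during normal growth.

Make one change, and put unheated extract beside boiled extract on this first gel. Heating can erase the band of a membrane-associated protein even when it is as small and soluble as yours. With boiled lanes alone, you could mistake that for poor expression or a bad antibody. There is too little evidence to predict which proteins suffer, so test yours.

Break wild-type and knockout cells by sonication on ice, with protease inhibitors to protect the unheated material. Mix each lysate with reducing Laemmli buffer and divide it in two. Keep one portion on the bench for 10–15 minutes and give the other 5 minutes at 95 °C. These are conventional starting conditions. Load equal amounts straight away, including pure protein handled each way.

Look for a band that the knockout lacks, allowing for unusual migration without heat. Use whichever treatment makes it strongest, and keep boiling if they tie.

Should neither work, probe an unboiled membrane fraction and add known amounts of pure protein to unboiled lysate to measure sensitivity. Describe a continuing blank as "not detected," since the protein could still be present below that limit.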